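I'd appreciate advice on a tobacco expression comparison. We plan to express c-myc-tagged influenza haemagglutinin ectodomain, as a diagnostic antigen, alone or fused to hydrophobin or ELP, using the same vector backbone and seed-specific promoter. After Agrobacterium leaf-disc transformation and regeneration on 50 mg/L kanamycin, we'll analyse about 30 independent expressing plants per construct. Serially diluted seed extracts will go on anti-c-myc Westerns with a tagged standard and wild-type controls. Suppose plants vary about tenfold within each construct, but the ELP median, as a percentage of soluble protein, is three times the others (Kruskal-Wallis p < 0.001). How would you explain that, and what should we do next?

Tenfold variation within a construct is ordinary after Agrobacterium transformation, because insertion site, copy number and silencing differ among plants. Kanamycin does more than remove untransformed shoots: it also selects against poorly expressed insertions, as does analysing only expressing plants. However, the marker and selection are shared, so this should trim all three distributions similarly. It is unlikely to move one median threefold across about 30 independent events.

Extraction is less obviously neutral. Salt and warmth can make ELP coalesce and pellet during clarification, while hydrophobin can be lost to foam, plastic and the seed oil layer. Loss of ELP would understate its advantage, and hydrophobin loss would not explain why unfused antigen is equally low. To create the result, both other proteins would have to be recovered at only a third of the ELP fusion's efficiency, which is unlikely, especially with an SDS-containing buffer.

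The blot could also treat the proteins differently, since a fusion partner affects transfer and membrane retention. However, all three present the same denatured c-myc epitope, serial dilution guards against saturation, and the larger ELP fusion would, if anything, leave the gel less readily. The signal counts tags, so any conversion to mass should use the haemagglutinin portion alone to avoid crediting ELP as antigen.

The likeliest explanation is that ELP really increases accumulation about threefold, with insertion effects supplying the scatter. Reduced degradation or sequestration in protein bodies is plausible, although these data do not establish the mechanism. The next step is to confirm the pairwise differences and carry several high-expressing, single-locus ELP lines to homozygosity, checking that yield holds in later seed. The antigen can then be purified by inverse transition cycling and compared with unfused protein for recovery per gram of seed and recognition by positive and negative sera, with ELP alone as a background control.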